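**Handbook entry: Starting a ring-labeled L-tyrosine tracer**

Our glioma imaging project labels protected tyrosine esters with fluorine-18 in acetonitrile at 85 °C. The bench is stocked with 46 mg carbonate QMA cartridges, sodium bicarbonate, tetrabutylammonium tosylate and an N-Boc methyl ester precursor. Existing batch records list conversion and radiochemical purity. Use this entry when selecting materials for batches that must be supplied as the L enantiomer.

A product's enantiomeric excess appears to depend far more on its protecting groups than on the eluent.

1. Order the N-trityl tert-butyl ester, which best resists alpha deprotonation. Boc tert-butyl esters racemize somewhat, and Boc methyl esters almost completely, even with tosylate.
2. Prepare the cartridge with only 2 mL of water. Tosylate releases basic anions from it, and bicarbonate conditioning increases that basicity.
3. Compare precursor and product by chiral HPLC validated with racemate, because this ranking is only a guide. After a large loss, revisit protection first.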